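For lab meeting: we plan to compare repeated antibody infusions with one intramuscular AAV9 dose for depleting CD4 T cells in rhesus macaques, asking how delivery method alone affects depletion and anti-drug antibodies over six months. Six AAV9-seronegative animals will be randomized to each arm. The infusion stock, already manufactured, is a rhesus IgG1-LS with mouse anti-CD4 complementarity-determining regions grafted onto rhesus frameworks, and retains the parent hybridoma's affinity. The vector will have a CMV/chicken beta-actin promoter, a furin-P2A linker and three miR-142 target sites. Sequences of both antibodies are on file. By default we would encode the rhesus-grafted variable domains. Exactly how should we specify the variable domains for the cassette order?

Because you want to isolate delivery method, the vector should make the same protein that you infuse. The infusion stock is already manufactured, so its sequence fixes the choice.

The parent mouse variable domains would be attractive if grafting had weakened binding, but you say the affinity is retained. Using them would introduce mouse frameworks into only one arm, so any difference in anti-drug antibodies could reflect either sequence or delivery. Further rhesusization or removal of predicted T cell epitopes would create the same confound in the opposite direction. The mouse complementarity-determining regions may still provoke anti-idiotype responses, but both arms share them, and how delivery changes that response is part of your question.

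The cassette itself introduces a few differences. Furin-P2A processing can leave residual amino acids at the end of the upstream chain, and muscle may glycosylate the antibody differently from the production cells. Neither is remedied by changing the variable domains, and both reasonably count as features of vectored delivery. The proline left by P2A precedes the downstream signal peptide and is removed with it. The miR-142 sites reduce expression in hematopoietic antigen-presenting cells, but they sit in the untranslated region and do not alter the protein. Codon optimization likewise leaves the amino acid sequence intact.

Your default is therefore right, with little risk of a variable-domain confound provided it is an exact copy. Specify the heavy and light variable domains as amino acid sequences identical, residue for residue, to those of the manufactured rhesus-grafted infusion antibody, including any framework back-mutations and the joining segments. Place each directly after its signal peptide and join it to the same constant region as in the stock, rhesus IgG1-LS for the heavy chain and the matching light-chain constant domain. Paste those sequences from the stock's file into the order and proceed.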